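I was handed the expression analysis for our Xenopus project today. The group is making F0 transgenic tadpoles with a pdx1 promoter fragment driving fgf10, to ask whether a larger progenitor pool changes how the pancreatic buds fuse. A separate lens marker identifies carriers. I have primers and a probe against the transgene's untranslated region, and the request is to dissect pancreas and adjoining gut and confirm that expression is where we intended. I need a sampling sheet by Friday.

Above all, I must keep both lungs, whole and separately labeled, from every founder. If I dissect only the intended territory, I cannot find expression outside it.

My reason is how this combination behaves in mice. Their early lung has faint, passing Pdx1 expression, and FGF10 apparently preserves the cells responsible, so that they keep supplying it to their neighbors. Roughly half of mouse founders can be expected to have malformed lungs, sometimes in a single lobe, which is why every lobe needs sampling. Tadpole lungs are simple sacs, so my equivalent is both sides along their full length. I don't know that frogs will do the same, and I have to test it.

Before collecting, I'll list the other foregut derivatives and check their receptor expression and loss-of-function phenotypes for FGF10 responsiveness. Liver goes on the sheet too. Then I'll look for endogenous pdx1 in wild-type buds, developing the stain long enough to catch weak signal. Older tadpoles could be blank simply because I had missed the window.

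I'll harvest early, before losses can remove the worst-affected animals, and photograph each candidate organ for size and shape. The organs are tiny, so some founders will go to transgene-specific RT-PCR and others to serial sections for in situ hybridization. Protein staining alone would not locate the source of a secreted factor, and one section could skip a small cluster.

Nontransgenic siblings will be my negatives. A carrier's normal-looking lung might already have been exposed.

Then I'll tally affected independent founders, since recurrence argues against integration accidents. With frequency p and n founders, my chance of at least one case is 1 − (1 − p)^n. Five gives about 97% at one half, but even the mouse figure is shaky, so I'll section fifteen, which gives about 96% at one fifth.

Last, I'll co-stain for the cargo and endogenous Pdx1. Persistence would support progenitor maintenance, though our fragment might also lack repressor elements.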